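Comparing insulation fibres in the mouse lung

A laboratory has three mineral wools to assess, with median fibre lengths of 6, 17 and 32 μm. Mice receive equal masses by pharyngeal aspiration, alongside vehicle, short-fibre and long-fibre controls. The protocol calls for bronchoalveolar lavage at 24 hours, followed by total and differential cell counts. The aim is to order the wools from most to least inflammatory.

This comparison also needs sections of unlavaged lung. Washing retrieves only free cells from airspaces that the saline enters. Long fibres can congest and thicken the tissue, which may hold cells back, so the most damaging wool can fall below a milder one in the counts.

Before dosing, assign histology mice to every group, with the same dose and 24-hour endpoint. Instil their lungs with 10% formalin, embed the lobes flat, and stain 4 μm sections with haematoxylin and eosin. Examine every lobe, because lesions are patchy. Score coded slides on a predefined scale for infiltrates, early granulomas and interstitial thickening.

Set these scores beside lavage granulocytes, calculated as total cells × granulocyte fraction. If the orders match, report that ranking. If a wool gives severe lesions but a modest count, show both results and list it as tied or unresolved. Reserve "weakly inflammatory" for wools low on both.

Evidence on this bias is too thin to support a correction factor. Check your long-fibre control: if it responds only in tissue, distrust the lavage order.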